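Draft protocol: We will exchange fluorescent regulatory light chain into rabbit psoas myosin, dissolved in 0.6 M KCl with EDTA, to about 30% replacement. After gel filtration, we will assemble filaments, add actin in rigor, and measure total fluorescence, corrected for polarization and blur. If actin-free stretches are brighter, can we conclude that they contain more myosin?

Comments: Comparing crowded and open regions by an added label can mislead, because crowding may keep label out. In muscle fibers, rigor exchange can favor sites outside filament overlap, probably for that reason, though results are mixed and fiber workers should check.

That bias needs the obstruction to exist during labeling. Here, myosin is labeled as dissolved molecules, and free light chain is removed before any filament forms. A molecule's eventual position cannot affect its exposure, so brighter stretches can be read as holding more myosin.

1. Label and assemble as drafted.
2. Subtract background.
3. Report corrected intensity per unit length as relative myosin content.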